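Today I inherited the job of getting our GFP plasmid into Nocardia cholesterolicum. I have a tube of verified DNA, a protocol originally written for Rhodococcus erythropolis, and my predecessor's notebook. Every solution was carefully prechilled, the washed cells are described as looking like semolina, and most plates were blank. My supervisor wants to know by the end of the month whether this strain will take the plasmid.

A quick rerun could have me calling the strain untransformable when the washes are at fault. Semolina sounds like clumping, which cold can cause in this species, whatever Rhodococcus tolerates. Cells inside the lumps are probably screened from the DNA.

I'll therefore wash at room temperature. At an OD600 near 1.2, I'll spin down the uniced culture at 15 °C, then rinse three times with water and once with 10% glycerol, watching for lumps throughout. Cells from 100 mL will go into 0.75 mL of 10% glycerol, and only then onto ice for immediate use.

This advice rests on one strain, with other variables not ruled out, so I want a cold-washed half alongside, at the same density and with the same final chill and pulse. I'll compare them by microscopy and by transformants per microgram, corrected for the fraction plated, and then repeat from a new culture. Even a modest yield answers my supervisor's question, provided the no-DNA plate stays clean and PCR confirms the plasmid.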